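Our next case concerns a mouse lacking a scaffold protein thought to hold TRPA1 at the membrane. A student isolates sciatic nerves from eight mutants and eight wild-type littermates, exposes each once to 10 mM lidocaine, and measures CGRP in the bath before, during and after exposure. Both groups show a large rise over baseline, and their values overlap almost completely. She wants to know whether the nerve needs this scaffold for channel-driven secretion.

A hasty verdict would discard her result on the grounds that lidocaine can make defective nerves look normal. Recall when that happens. At 30 mM, wild-type nerves secrete less, while a route that needs neither TRPA1 nor TRPV1 opens up, drawing partly on calcium stored inside the cell. The genotypes meet in the middle.

Now look at her concentration. She used 10 mM, where release depends on the channels. Take away either one and you lose more than nine tenths of the signal. Take away both and it is gone. A serious defect had every chance to show, so we analyse her experiment in the ordinary way.

Let us follow it from the bench. First, gas synthetic interstitial fluid, containing 1.5 mM calcium, with carbogen. Second, dissolve lidocaine hydrochloride monohydrate in some of that fluid at 2.89 mg/mL and confirm pH 7.4. Third, wash the nerves in plain fluid for 30 minutes at 32°C. Fourth, at the same temperature, pass each nerve through four five-minute baths: fluid, fluid again, lidocaine and fluid. Each nerve goes through only once, because the response can desensitise. Fifth, assay the baths by ELISA and subtract the second from the third, which gives evoked release. Finally, compare mutants with littermates by a Mann–Whitney test, and plot the individual values so that we can see the spread.

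What may she conclude? If the subtracted values overlap as the raw ones do, she has no evidence that the scaffold is needed for this response. A mutant with no working TRPA1 would have given only a small fraction of the normal signal, and hers respond strongly. Eight nerves per group could still miss a mild impairment, so she should report the size of the difference and its uncertainty. She has no reason to repeat the work with another stimulus.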